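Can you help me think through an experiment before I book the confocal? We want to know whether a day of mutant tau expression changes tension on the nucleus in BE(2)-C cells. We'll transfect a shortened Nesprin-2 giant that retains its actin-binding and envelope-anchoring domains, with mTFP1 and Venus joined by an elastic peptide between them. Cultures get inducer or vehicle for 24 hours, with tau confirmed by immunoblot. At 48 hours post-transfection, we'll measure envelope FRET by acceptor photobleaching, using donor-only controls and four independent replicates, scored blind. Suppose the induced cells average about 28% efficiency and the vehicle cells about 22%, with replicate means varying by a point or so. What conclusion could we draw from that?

Start with the direction of the signal. Load stretches the elastic peptide and separates mTFP1 from Venus, so higher FRET means less tension. Six points is large against your one-point scatter, so the question is what else could raise efficiency in the induced dishes alone.

The inducer is the one reagent that differs. If it is doxycycline, it fluoresces weakly and can affect mitochondrial translation. However, steady background in the donor channel would dilute the rise after bleaching and lower apparent efficiency, which is the opposite of your result. A biological effect would have to unload the nucleus substantially within a day, which seems unlikely at usual induction doses. Parental cells given inducer would check that cheaply.

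The bleaching light can also damage the donor or convert a little Venus into a cyan-emitting product, while any fixative and mountant can alter the fluorophores. Your donor-only controls cover donor bleaching, though not Venus conversion. These effects can shift absolute efficiencies, but both arms share them, along with the transfection reagent and coverslip coating. They shouldn't create a gap if settings and bleach depth match.

Finally, the sensor can transfer energy to its neighbours when crowded, and tau might fold the envelope or change sensor density. Supplying six points would probably take a substantial difference in local concentration, which should show in your pre-bleach Venus images. Compare similarly bright, smooth stretches of envelope. A sensor lacking the actin-binding domain would further confirm that the shift depends on load.

You could reasonably conclude that a day of mutant tau induction reduces tension across Nesprin-2 at the nuclear envelope, consistent with less actin-transmitted pull on the nucleus. That wouldn't give you total nuclear force, identify the mechanism or show that the effect is specific to mutant rather than wild-type tau. I'd book the confocal.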